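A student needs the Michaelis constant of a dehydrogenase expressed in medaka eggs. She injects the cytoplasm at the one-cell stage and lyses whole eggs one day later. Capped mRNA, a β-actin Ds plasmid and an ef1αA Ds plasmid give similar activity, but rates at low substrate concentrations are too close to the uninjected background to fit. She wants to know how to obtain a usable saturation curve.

**What should she change first?**

She should inject 2–4 nL of 10 ng/µL ef1αA Ds plasmid with 100 ng/µL Ac mRNA into the yolk. Whole-egg lysates also recover protein made outside the embryo.

**Why did her comparison reveal no winner?**

Construct performance depends on the site. The three are about level in cytoplasm, and ef1αA alone rises markedly in yolk.

**What can she expect?**

Activity should rise roughly 3.5-fold, with modestly lower survival. Evidence across proteins is thin, so she should check both sites with her dehydrogenase before collecting kinetics.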